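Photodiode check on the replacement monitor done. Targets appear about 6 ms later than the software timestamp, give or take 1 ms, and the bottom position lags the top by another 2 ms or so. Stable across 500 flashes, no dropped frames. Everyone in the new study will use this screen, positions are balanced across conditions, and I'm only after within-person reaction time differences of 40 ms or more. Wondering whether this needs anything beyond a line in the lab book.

A line in the lab book is enough. The constant 6 ms delay adds to every reaction time and cancels in within-person differences. The extra 2 ms at the bottom is what I'd expect from a screen refreshing from top to bottom, and it cancels too because positions are balanced across conditions. The 1 ms of jitter is negligible beside ordinary trial-to-trial variation, let alone a 40 ms effect.

I'll record the monitor model, refresh rate, resolution and display settings alongside the measurements, and keep the photodiode script and data with them, which will cover a sentence in the methods. No correction is needed, and I only need to measure again if the monitor settings, graphics driver or presentation software change. The screen is ready for the study.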